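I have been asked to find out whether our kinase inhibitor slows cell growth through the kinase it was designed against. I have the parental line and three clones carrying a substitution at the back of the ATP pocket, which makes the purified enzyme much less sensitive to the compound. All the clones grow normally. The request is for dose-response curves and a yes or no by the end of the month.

That substitution is at the gatekeeper, and nobody has measured what it costs the enzyme. A mutant can lose half its activity while cells grow normally, apparently by leaning on another kinase. If our compound hits that backup too, the expected resistance could vanish or reverse.

First I will compare mutant and wild-type phosphorylation of a separate substrate, without drug and per amount of enzyme. Autophosphorylation or ATP consumption could hide a defect. Then I will test our inhibitors against paralogs and coexpressed pathway kinases, starting with those that have small gatekeepers.

The plates need our compound, a selective backup inhibitor, an unrelated drug, and a second target inhibitor that the mutant resists and that spares the backup. For each I will calculate R = EC50(mutant)/EC50(parent), with intervals from log ratios across independent experiments.

Resistance confined to target inhibitors supports a yes. Hypersensitivity confined to compounds that hit the backup suggests compensation and leaves the question open. Evidence for this mechanism is thin, so I would check whether restoring full kinase activity removes the hypersensitivity.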